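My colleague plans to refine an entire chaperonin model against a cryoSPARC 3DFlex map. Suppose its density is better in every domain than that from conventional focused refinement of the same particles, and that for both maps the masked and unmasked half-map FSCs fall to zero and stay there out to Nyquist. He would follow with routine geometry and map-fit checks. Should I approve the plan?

Yes. The time to hesitate is when a 3DFlex map has a clean masked FSC but an unmasked curve that plateaus or rises at high resolution, unlike its conventional counterpart. One might then reserve a filtered copy for building mobile parts and refine against the conventional map.

Here the unmasked curve stays at zero through Nyquist, so that spurious correlation is absent. The choice comes down to density, which favors 3DFlex throughout. He should refine the whole chaperonin against the 3DFlex map and validate it as planned.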